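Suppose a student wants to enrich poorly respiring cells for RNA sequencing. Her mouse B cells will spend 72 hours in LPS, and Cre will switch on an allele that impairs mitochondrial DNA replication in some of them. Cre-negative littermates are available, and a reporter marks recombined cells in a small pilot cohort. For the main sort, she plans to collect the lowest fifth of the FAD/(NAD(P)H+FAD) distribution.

The defect acts throughout three days of activation, whereas her gate assumes the behaviour of acutely inhibited cells.

**1. What could her gate collect?**

It could enrich the better-respiring cells. Acute oligomycin raises NAD(P)H and lowers the ratio, but activated replication mutants can hold NAD(P)H near resting levels and sit at the high end. This direction varies between laboratories, so her pilot must establish it.

**2. How should she run the pilot?**

She should compare resting and activated cells of both genotypes, matched for surface markers and scatter. After 45–60 minutes in glucose-free medium, she reads them before and after 10 µM oligomycin, and reads separate aliquots with 10 mM glucose. A flat NAD(P)H response is informative only if equally activated controls show a rise.

**3. Where should the gate go?**

If recombined cells start higher and only controls respond, the high end is the first gate to try. She should sort both ends, compare their oxygen consumption, and sequence the fraction confirmed to respire less.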